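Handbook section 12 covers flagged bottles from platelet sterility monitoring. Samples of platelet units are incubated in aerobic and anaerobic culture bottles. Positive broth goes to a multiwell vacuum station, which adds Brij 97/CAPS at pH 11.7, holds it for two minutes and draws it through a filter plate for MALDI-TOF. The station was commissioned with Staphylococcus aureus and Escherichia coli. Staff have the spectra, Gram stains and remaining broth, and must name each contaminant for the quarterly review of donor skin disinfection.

Verify that each expected contaminant tolerates the buffer before trusting the station, and identify Cutibacterium acnes from colonies. This common platelet contaminant can go unidentified despite its thick wall, reportedly because it lyses and is lost through the filter. Automation leaves that chemistry unchanged. Supporting data are limited and laboratories report mixed results, so check on our equipment.

1. Subculture untreated broth first, including an anaerobic plate. This preserves C. acnes and reveals mixtures, which usually produce only one direct identification.

2. List the target species and confirm that their colonies identify. This separates library gaps from preparation losses.

3. Seed each species into bottles containing platelet product, with E. coli as a positive control. Success with S. aureus does not vouch for other Gram-positives. Nor does E. coli vouch for Gram-negatives, as Neisseria meningitidis often fails.

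4. Use the working recipe, since tolerance may differ under other conditions. Combine 1 mL of broth with 0.5 mL of 0.6% Brij 97 in 0.4 M CAPS, pH 11.7. Mix by pipetting twenty times, hold for two minutes at room temperature, filter and wash three times. Make duplicate spots, apply 0.5 µL of formic acid, dry and overlay with 1 µL of matrix.

5. Inspect isolated failures for handling faults. A sparse spot suggests poor transfer. If red cells were present, haemoglobin peaks near 15, 7.5 and 3.7 kDa point to insufficient washing.

6. Investigate consistent failures with equal portions of bacterial suspension free of blood components, one in buffer and one in saline. Filter both, compare spectra and divide the retained count for buffer by that for saline. Use microscopy, because intact cells need not be alive to identify.

7. Change the preparation if only the buffer well fails. Do not extend the hold or strengthen the extraction, since neither retrieves material from the waste. Validate any milder lysis or detergent-free centrifugation before use.

8. Base the quarterly figures on subculture and track direct agreement for each species. Station results alone could omit the very skin organism that the review needs to see.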